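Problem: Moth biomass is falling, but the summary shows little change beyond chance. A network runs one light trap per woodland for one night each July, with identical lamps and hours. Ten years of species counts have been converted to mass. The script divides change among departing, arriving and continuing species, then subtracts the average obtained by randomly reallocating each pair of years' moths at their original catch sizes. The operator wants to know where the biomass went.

Cause: Reallocated catches inherit the real drop in numbers, so the subtraction removes it. Mixing years also puts true species turnover into the baseline.

Remedy: Replace that step with a control made from a single night's catch.

1. Allocate each catch's individual records randomly to two halves, A and B. Draw the size of A from a Poisson distribution centred on half the catch, leaving neither half empty.
2. Run the three-way breakdown from A to B and from B to A. Enter both at a time gap of zero.
3. Rerun the year comparisons on these halves, A to A and B to B. Do not use full catches, which detect more species than the controls can.
4. Fit each component against time gap, and read change as departure from the zero-gap level.

Verification: Control losses and gains should cancel. Refit without the controls to see whether they alone produce the slope.

Limits: Halving cannot capture the effect of a cold or windy night on catchability. Its agreement with real replication is not well established, so compare it with duplicate traps where possible.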